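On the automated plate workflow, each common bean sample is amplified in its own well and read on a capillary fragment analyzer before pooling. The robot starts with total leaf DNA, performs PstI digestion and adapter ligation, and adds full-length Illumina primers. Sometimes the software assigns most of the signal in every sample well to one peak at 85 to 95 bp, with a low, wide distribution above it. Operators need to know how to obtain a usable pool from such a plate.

Treat this peak as a probable mitochondrial amplicon. An added bead cleanup, the usual response to dimers, would come after the product had already competed with the library. The important changes are in steps 2 and 3.

1. Set up six diagnostic wells containing water, lambda DNA, total bean DNA, and purified nuclear, chloroplast and mitochondrial DNA. Run the unchanged workflow. Signal at this size in just the total and mitochondrial wells supports a mitochondrial source, whereas signal in water or lambda indicates reagents.

2. Enrich for nuclei before loading the robot. Mix frozen, milled young leaf with 100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. Centrifuge for 10 minutes at 200 g, aspirate the liquid and send the pellet for extraction. Triton opens the organelles, so much of their DNA leaves with the liquid.

3. Change the cycler program used after digestion and ligation. Enter 2 minutes at 95°C, about 24 repeats of 20 seconds at 95°C and 20 seconds at 72°C, and a closing 5 minutes at 72°C. Verify that the primers are long enough to bind at 72°C. This heat destabilizes the partial matches thought to start the product. Reduce cycling if fragments skew small and yield allows.

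4. Read the wells before any size selection. Look for a reduced peak with the wide distribution preserved. A selected sample would look clean whether or not the changes worked.

5. Pool the passing wells and recover about 200 to 500 bp from a gel to exclude leftover short molecules.

Partial annealing is an inference, as the product has no reported sequence. The individual contributions of the wash and the hotter program are also unknown, so use both. Rerun the diagnostic wells whenever the species or primers change.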